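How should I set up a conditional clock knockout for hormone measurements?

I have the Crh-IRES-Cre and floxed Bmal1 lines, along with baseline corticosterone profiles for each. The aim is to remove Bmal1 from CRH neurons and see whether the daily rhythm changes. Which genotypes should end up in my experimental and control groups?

Best answer: Convention says to keep Cre heterozygous, but here that leaves BMAL1 in paraventricular CRH neurons and corticosterone rhythms intact, falsely suggesting that their clock is irrelevant.

Cross the lines, backcross to Bmal1(fl/fl), then intercross Crh(Cre/+); Bmal1(fl/fl) offspring. Type both Crh alleles and use Crh(Cre/Cre) pups as knockouts. Besides littermates, include Crh(Cre/Cre); Bmal1(+/+) controls for knock-in side effects, and proceed only if those are normal.

Reports are mixed, so verify protein loss yourself with CRH/BMAL1 co-staining at each Cre dose before growing the colony.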